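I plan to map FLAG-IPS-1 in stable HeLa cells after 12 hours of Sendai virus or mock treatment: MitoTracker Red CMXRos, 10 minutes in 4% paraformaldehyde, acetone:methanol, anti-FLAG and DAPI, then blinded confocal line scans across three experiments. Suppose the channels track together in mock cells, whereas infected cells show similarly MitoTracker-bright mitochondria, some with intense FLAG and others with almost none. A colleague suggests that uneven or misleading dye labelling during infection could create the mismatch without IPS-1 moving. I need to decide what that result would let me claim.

Let's draw two mitochondria in one infected cell, equally red, with intense FLAG on one and almost none on the other. Could the dye produce that?

CMXRos uptake depends on membrane potential, which infection can disturb. But that would give us dim or missing mitochondria, whereas ours are similarly bright and the variation lies in the independently detected FLAG channel. To rescue the dye explanation, we would need it to label non-mitochondrial structures with convincing mitochondrial shape and brightness, only after infection. That is unlikely, and it still would not explain FLAG becoming concentrated in patches.

We should also ask whether uneven staining necessarily means movement. Selective degradation or epitope masking could empty the signal from some mitochondria. Neither alone would make others brighter, so FLAG peaks above mock levels at matched settings would favour real accumulation. Fixed images still cannot show the route by which it happened.

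We can therefore claim that Sendai infection changes FLAG-IPS-1 in these cells from a fairly even mitochondrial distribution to concentration on a subset of mitochondria, leaving others with little detectable protein. Uneven dye labelling does not plausibly explain that result. Calling it redistribution is reasonable, while claiming direct transfer between mitochondria would require live tracking.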